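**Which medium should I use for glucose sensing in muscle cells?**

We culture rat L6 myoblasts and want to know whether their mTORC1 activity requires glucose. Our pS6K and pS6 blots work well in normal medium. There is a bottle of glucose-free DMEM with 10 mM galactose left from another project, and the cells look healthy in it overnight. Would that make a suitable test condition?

Use medium without a replacement sugar. Cells that respire well in galactose can keep AMPK off and mTORC1 on, so unchanged pS6K would not establish glucose independence. This happens in LPS-activated mouse dendritic cells, although you need to check whether myoblasts behave likewise.

Compare 10, 2, 0.5 and 0 mM glucose in dialysed serum, with 20 nM rapamycin as your inhibited reference. Check viability, and look for pACC rising as pS6K declines. If you also run galactose, its pACC band will show whether it activates AMPK in your cells.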